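Can washing remove the very thing I want to count? I've been reading about Bacillus on seedling roots. Clumping strains build thick biofilms, much of which shears off during rinsing, so colony counts underrate strong colonizers. More generally, a cleanup that acts on clumping distorts the result whenever the target clumps.

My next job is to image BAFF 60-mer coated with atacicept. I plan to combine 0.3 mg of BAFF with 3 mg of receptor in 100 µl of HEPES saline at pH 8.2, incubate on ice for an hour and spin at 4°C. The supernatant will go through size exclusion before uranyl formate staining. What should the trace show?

My spin corresponds to the rinse, and the pellet to the shed biofilm. This particular complex is known to precipitate almost entirely on ice, so I should expect free receptor and hardly any early peak. I could easily write the sample off as permanently crosslinked.

With roots, gentler handling is the precaution, but my precipitate settles even without spinning. What helps is a peculiarity whose mechanism is unknown: at room temperature it dissolves into intact, coated particles. I'll confirm that on an aliquot, keep the pellet, redissolve it in the same buffer at room temperature and run the column there too. Then I expect an early peak, which I'll keep off ice, containing particles about 340 Å across, against 220 Å for bare BAFF.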